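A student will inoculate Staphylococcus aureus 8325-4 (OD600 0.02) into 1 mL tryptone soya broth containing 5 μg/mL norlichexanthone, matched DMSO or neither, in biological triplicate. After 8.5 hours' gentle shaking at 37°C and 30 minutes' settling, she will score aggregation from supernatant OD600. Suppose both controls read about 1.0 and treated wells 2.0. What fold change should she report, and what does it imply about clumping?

A settling assay works because large aggregates sink within 30 minutes, whereas single cocci and small clusters barely move. Supernatant OD600 therefore reflects both how much biomass grew and what share stayed suspended. At similar total growth, a higher reading means less material in rapidly settling clumps.

The first concern is that norlichexanthone might kill the cells or slow their growth. That would tend to lower turbidity and mimic increased aggregation, which is the opposite of the result here. Treated cultures have risen from 0.02 to at least 2.0, roughly a hundredfold, so substantial toxicity is not a credible explanation. For growth alone to account for the difference, the compound would have to double the yield in an already rich broth, which is implausible at 5 μg/mL. Reading the wells after thorough resuspension would allow a suspended fraction to be calculated, but is unlikely to alter the direction. Agreement between the two controls also excludes an appreciable DMSO effect.

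The second concern is optical. This xanthone absorbs mainly in the ultraviolet, and so little compound could not contribute a whole OD unit at 600 nm, even if it precipitated. Readings near 2.0 do exceed the linear range of many instruments, so they are best obtained from diluted samples. Any such compression would understate the difference and could not create it.

She should report an approximately twofold increase in supernatant OD600 relative to the DMSO control, from 2.0 divided by 1.0, with the same ratio against untreated cells. This indicates that norlichexanthone reduces aggregation, leaving more bacteria in suspension. The figure should be labelled as a change in supernatant turbidity, since it does not mean that the amount of clumping has been exactly halved.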